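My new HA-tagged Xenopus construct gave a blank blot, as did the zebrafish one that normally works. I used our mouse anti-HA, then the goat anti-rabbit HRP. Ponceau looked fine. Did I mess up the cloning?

Your cloning is probably fine. The secondary is mismatched: anti-rabbit HRP won't detect a mouse primary, which explains why the zebrafish control was blank too.

You can rescue the same membrane. Wash it in TBST, incubate with anti-mouse HRP at about 1:5,000 in 5% milk for an hour at room temperature, then wash three times and develop. There's no need to strip, but keep azide out because it inhibits HRP. If the membrane has sat for days, reblock and repeat the primary first.

If both lanes stay blank, try fresh anti-HA and ECL. If only the Xenopus lane does, sequence the construct to check that the tag is in frame with no intervening stop codon.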